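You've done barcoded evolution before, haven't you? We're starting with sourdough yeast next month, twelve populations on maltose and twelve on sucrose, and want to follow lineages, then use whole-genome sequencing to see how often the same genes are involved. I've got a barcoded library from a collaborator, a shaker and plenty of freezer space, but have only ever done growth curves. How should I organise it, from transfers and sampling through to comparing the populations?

I haven't run experiments myself, but I'd start with a week's pilot checking growth on both sugars, clumping and barcode diversity.

Found all 24 populations from one library culture, freezing plenty of it. Transfer 1:100 into 10 mL every 48 hours for about 30 transfers (200 generations), keeping bottlenecks above 100 cells per barcode. Include blank flasks, and freeze pellets and 15% glycerol stocks every transfer.

Sequence barcodes every second transfer initially, aiming for 50 to 100 reads per barcode. Then sequence the ancestor and final populations at 100x, or clones from distinct winning lineages to link mutations to barcodes.

Count populations with mutations in each gene, comparing overlap within and between sugars at the same generation. The same barcode winning everywhere suggests a pre-existing mutation, so count that once.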